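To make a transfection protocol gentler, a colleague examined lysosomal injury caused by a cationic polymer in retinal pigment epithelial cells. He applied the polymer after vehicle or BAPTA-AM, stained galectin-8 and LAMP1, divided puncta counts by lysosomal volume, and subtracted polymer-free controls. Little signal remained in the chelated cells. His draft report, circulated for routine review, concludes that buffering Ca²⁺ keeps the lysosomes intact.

The conclusion assumes that galectin-8 finds damaged membranes equally well in both groups. Although it binds glycans without Ca²⁺, its recruitment inside cells can require a local Ca²⁺ leak. BAPTA-AM can then remove nearly all the signal even as damage worsens. Neither volume correction nor background subtraction restores lesions that were never labelled.

The essential revision is to judge damage by galectin-3, which is still recruited in chelated cells. The evidence comes from human macrophage phagosomes and does not exclude off-target chelator effects, so he should test his epithelial cells as follows.

1. Prepare vehicle, BAPTA-AM and the slower chelator EGTA-AM, with the chelators at equal concentration. Give each arm wells with and without polymer.
2. Adjust polymer dose and timing until vehicle wells show obvious galectin-3 labelling with room to increase.
3. Image galectin-3, galectin-8 and LAMP1 in the same cells. Segment them separately and record both single-positive classes and the double positives. Searching only inside galectin-8 spots would repeat the original error.
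4. Take D as the total number of galectin-3-positive compartments per cell. If treatment changes lysosome numbers, use the positive fraction instead.
5. Compute ΔD = mean D(polymer) − mean D(no polymer) for each arm in each independent experiment, and make paired comparisons.
6. Give galectin-8 a separate panel showing its counts and how often it accompanies galectin-3. Never combine the two into one damage score.

Should galectin-3 stay level or increase as galectin-8 disappears, the report should describe probable loss of recruitment. Normal galectin-8 labelling with EGTA-AM would point towards a fast, local signal. Any increase in galectin-3 may mean extra injury or slower repair.

Should both galectins decrease, he can claim protection once a preloaded dextran assay confirms less leakage. That assay also addresses small holes, which galectin-3 can miss. LysoTracker would be less convincing because it also responds to pH.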